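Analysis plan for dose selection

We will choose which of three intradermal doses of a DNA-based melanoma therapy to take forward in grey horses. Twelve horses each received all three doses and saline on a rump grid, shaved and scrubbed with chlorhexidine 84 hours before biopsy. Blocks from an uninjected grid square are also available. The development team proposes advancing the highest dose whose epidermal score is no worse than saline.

The selection rule will apply only after control epidermis has been shown to be intact. Shaved, scrubbed horse skin can retain microscopic ulcers at this interval despite appearing recovered. Against such controls every dose might pass, and the highest would advance by default.

1. A masked pathologist will assign separate epidermal, papillary dermal and reticular dermal scores.

2. Ulceration will be tabulated first for saline and uninjected squares, as no reliable background frequency is available. Comparable ulceration throughout the grid will be ascribed to preparation.

3. Doses exceeding that background will be flagged as injurious. Doses matching ulcerated controls will be classed as "epidermal tolerance not established".

4. Dermal response will be the within-horse difference from saline in calprotectin-positive myeloid cells, averaged over five random fields per layer, excluding epithelium. It will not substitute for epidermal evidence.

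5. If controls are ulcerated, selection will await a further cohort, including untouched sites and vehicle-only horses. Injection sites will be gently clipped and shaved only at biopsy, once pilot samples have checked this unvalidated preparation.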